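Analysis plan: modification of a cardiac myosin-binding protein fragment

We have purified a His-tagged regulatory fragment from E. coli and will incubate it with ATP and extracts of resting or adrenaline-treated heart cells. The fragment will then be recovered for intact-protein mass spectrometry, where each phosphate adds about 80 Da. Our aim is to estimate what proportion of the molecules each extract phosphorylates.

Endpoint spectra would also count phosphate attached by E. coli, which can happen even without a kinase domain. Because its frequency is uncertain, we will first examine the stock with and without phosphatase. If phosphatase removes +80 Da peaks, we will treat the batch with untagged alkaline phosphatase, repurify on Ni-NTA so that the enzyme cannot oppose the kinases, and measure again. Both conditions will use that batch and include reactions stopped at time zero. With f defined as phosphorylated signal divided by total fragment signal, our outcome will be f(end) − f(zero).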